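Sequence typing is meant to tell me whether the Staphylococcus aureus recovered from a mouse is the strain it was given. But it reads just seven conserved genes, and purchased mice can harbor residents that match at all seven. A failed colonization can then be scored as a success.

My other reading was on G42 mice, whose reporter labels fast-spiking inhibitory neurons in neocortex. In piriform cortex it lights up slower cells with broad spikes, so anyone trusting the label expects the wrong physiology. Each identifier works among certain candidates, then meets a population that nobody checked.

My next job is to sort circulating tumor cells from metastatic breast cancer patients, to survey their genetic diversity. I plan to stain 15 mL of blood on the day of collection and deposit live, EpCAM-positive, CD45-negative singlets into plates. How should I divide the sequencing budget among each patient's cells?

Before budgeting, I notice that one identifier decides who never reaches a well. Whatever shares it will be misfiled. CD45 is my sequence type or reporter, and the unexpected bearers are tumor cells, some of which carry it, possibly from leukocyte vesicles. Unlike the bacteria and neurons, my misfiled cells would go to waste, beyond any retyping. If they include distinct clones, I would understate diversity however many wells I sequenced.

So the gate must change first. I'll pool CD3, CD14, CD16, CD19, CD20 and CD56 to flag white cells, and use CD45 separately, only to split the lineage-negative, EpCAM-positive cells into two retained groups. Since some tumor cells also carry CD3, CD14 or CD16, lineage-positive, EpCAM-positive events get their own wells. I'll budget for all three groups, with spares because most cells may fail sequencing quality control. Before including or rejecting the ambiguous ones, I'll image them for doublets and compare their copy-number profiles with the patient's leukocytes, which should be flat.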